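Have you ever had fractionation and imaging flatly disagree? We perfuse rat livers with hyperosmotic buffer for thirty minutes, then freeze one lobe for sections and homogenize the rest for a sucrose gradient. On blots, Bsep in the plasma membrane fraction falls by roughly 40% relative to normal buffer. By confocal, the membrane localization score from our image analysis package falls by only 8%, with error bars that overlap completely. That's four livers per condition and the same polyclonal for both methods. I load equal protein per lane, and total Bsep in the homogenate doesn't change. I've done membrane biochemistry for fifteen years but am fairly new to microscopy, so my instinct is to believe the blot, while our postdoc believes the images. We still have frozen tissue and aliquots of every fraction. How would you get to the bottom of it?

My first suspect is the image score. Retrieved Bsep sits in vesicles within about a micron of the canaliculus, many too close for confocal to resolve, so a generous membrane mask counts them as surface. If the mask is drawn from Bsep itself, it follows the protein inward and the score barely moves. Ask your postdoc to overlay the masks on a few images, which is the quickest check.

Then stain fresh sections for Bsep and ZO-1, and image thin optical sections without saturation at about 80 nm per pixel. With the files blinded, draw intensity profiles across canaliculi where ZO-1 forms two parallel, equally bright lines with a deep valley between, around thirty per liver. Divide the Bsep in 0.5 µm windows centered on the ZO-1 peaks by that in the next 0.5 µm outward, summing both sides. Retrieval should lower this ratio. Leave out the center, since center ratios and inside/outside fractions can miss retrieval, probably because a thin section may cross either open lumen or microvilli there. Check that control livers agree and, ideally, that a bile duct ligated liver scores lower. Use liver as your n, and check peak spacing because shrinkage can change canalicular width.

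The blot could also be exaggerating. Hyperosmotic treatment may change how membranes fragment and sediment, and with equal protein loading, extra contaminating protein looks like lost Bsep. Run equal proportions of every fraction, including pellets, within the linear range, and calculate recovery against the homogenate. Probe for a canalicular marker such as aminopeptidase N or DPPIV, plus endosomal and ER markers. Na/K-ATPase alone won't do, since it reports basolateral membrane.

If Bsep falls relative to the canalicular marker and turns up in the endosomal fractions, believe the blot. If both fall together, suspect the preparation, especially if the profiles are unchanged. Don't expect matching percentages, since the score needn't scale with surface protein, and four livers can easily miss a modest shift. If the methods still disagree, try STED on your sections, or immunogold EM on a freshly fixed liver.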